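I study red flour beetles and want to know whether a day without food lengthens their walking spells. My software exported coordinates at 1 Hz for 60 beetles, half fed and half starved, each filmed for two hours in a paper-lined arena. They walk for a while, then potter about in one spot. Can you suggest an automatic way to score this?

Most people would feed log speed and turning angle into a Gaussian hidden Markov model. However, isolated glitches then force switches and shred long spells, while angles become noise during pottering.

Use Student's t emissions with five degrees of freedom, which limit any frame's evidence. Model asinh(speed/noise) and asinh(acceleration/noise), taking noise from an immobilized beetle, and add a flag for direction changes exceeding 90°. Pool the covariance and hold the switching probability at 1/300 until convergence, then run one unrestricted update. Try stronger penalties too, because spell lengths depend on them.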